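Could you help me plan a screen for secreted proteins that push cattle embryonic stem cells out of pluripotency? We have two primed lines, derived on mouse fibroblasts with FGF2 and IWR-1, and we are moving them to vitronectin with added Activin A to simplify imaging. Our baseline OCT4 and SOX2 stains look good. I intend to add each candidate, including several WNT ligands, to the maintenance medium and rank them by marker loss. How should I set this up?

Most people would screen in the complete maintenance medium, since these cells lose OCT4 and SOX2 on feeders without IWR-1. But IWR-1 inhibits WNT signaling and could make your WNT candidates look inactive. You may not need it. On vitronectin with FGF2 and Activin A, established bovine cells can keep both markers without it for at least four passages, unless WNT is deliberately activated. It appears to counter a feeder signal, although that source is inferred.

Results differ between laboratories, so settle this in your lines first.

1. Adapt both lines to vitronectin in N2B27 with 1% low-fatty-acid BSA, 20 ng/mL FGF2, 20 ng/mL Activin A and 2.5 µM IWR-1. A monolayer is normal.
2. Divide each into four arms: IWR-1 alone, neither compound, the WNT activator CHIR99021 at 3 µM, and both compounds. Keep both growth factors throughout.
3. Withdraw IWR-1 from cells on feeders alongside, as a positive control for marker loss.
4. Split 1:5 to 1:10 every three to four days, seeding with 10 µM Y-27632.
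5. After four to five passages, compare growth and OCT4 and SOX2 staining. Expect marker loss only with CHIR99021 alone and in the feeder control.

That pattern means the cells respond to WNT, but the basal culture supplies too little to disrupt them. You can then screen without IWR-1, ranking candidates against untreated wells and using CHIR99021 as your positive control. Retest hits with IWR-1 to see which effects it blocks.

If markers fade with neither compound, keep the inhibitor and look for residual feeders or endogenous WNT activity before interpreting any WNT candidate.

Keep your stocks in IWR-1 either way. Evidence for omission covers only short-term growth and staining, so dropping it permanently would require checks of long-term stability, karyotype and differentiation capacity.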